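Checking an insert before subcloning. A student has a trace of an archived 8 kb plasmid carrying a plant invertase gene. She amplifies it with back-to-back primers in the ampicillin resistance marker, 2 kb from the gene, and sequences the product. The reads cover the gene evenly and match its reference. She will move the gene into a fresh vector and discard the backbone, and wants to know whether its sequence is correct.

Such reads come from molecules whose ends are synthetic primers and whose interior is copied from the plasmid. Variants in the roughly 50 primer-covered bases are therefore hidden. When every base of a circle matters, inward-facing primers spanning about 130 bp solve this, because PrimeSTAR GXL also produces a full-circle product with internal copies of both sites. Here, however, the hidden bases lie in backbone that will be discarded. The whole gene was copied from the template, so the student should accept the ordinary alignment and proceed with subcloning.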